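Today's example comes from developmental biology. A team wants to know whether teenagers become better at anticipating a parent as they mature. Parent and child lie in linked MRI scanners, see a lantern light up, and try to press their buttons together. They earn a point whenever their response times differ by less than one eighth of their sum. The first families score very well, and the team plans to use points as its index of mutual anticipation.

Calling those points anticipation could credit families for mere reflexes. Speeded reactions are naturally similar, so racing wins without coordination. Instead, narrow the margin smoothly for fast presses. For each response time RT below 1.6 seconds, compute A = (exp(RT) − 1)/2.5; otherwise, use A = RT. Award a point when the raw gap is below (A1 + A2)/8. Tell families that responding quickly makes the game harder, but withhold the formula and breakpoint. Evidence is thin and varies between labs, so pilot racing against coordinating, and tighten the fast margins if racing wins as often.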